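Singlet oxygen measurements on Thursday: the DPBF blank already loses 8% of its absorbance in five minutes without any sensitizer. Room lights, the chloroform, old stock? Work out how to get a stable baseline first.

My best bet is light plus chloroform, since DPBF photobleaches readily in chlorinated solvents. I'll switch to air-saturated ethanol or acetonitrile, make fresh stock in a foil-wrapped vial, and work under dim red light at an absorbance near 1 at 410 nm.

Before Thursday, I'll run these five-minute blanks in capped cuvettes:

1. I'll compare chloroform samples kept dark and on the bench. Loss only on the bench means room light.
2. If the dark one fades too, I'll compare fresh DPBF in both solvents. Fading only in chloroform implicates the solvent, while stability in both implicates the old stock.
3. Then I'll test the irradiation beam, adding a long-pass filter or lowering the power if needed.

I'm aiming for about 1% loss or less, small enough to subtract.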